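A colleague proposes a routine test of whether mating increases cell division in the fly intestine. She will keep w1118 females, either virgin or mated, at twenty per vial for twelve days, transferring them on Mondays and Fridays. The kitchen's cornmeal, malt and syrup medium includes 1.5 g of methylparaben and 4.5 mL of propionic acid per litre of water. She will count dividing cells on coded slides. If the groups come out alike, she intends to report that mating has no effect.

Coded slides protect the counting, but her conclusion also needs an undisturbed virgin baseline. Virgin Drosophila vials repeatedly form a mucous surface layer on one facility's version of this medium. Increased gut renewal is a likely consequence, so similar counts could mean that mating raised one group while film raised the other.

She should first hold several vials of each group under the full twelve-day schedule and log film daily. Clean surfaces mean she can use the medium unchanged.

Should film form, the first thing to try is 3 g of methylparaben per litre of water, a practical recipe that still has to prove itself against the standard one. She should run virgins and mated females on both media together, equalise solvent, and analyse film and division by vial. Survival, egg laying and division in film-free mated vials on each medium will help expose preservative effects. She can adopt the change for both groups if it lowers film and virgin division without those effects.

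Any comparison in which only virgin vials had film should be repeated on film-free food, whichever answer it gave.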